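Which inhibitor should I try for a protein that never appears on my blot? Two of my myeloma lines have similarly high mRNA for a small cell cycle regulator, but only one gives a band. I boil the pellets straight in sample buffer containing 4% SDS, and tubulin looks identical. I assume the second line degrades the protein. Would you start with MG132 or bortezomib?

I would start with sodium chloride. Boiling in SDS does not guarantee full recovery of your target, however good tubulin looks. A scarce protein could accumulate under either inhibitor and still remain below detection, leading you to dismiss degradation wrongly.

Make 10 mL of your buffer with 0.6 mL of 5 M NaCl replacing the same volume of water, giving 300 mM. Lyse matched pellets of both lines with and without the salt, sonicate and heat them alike, and load equal cell equivalents on one gel. Measure entire bands at unsaturated exposures against tubulin, since salt can distort lanes.

If the signal reproducibly improves, verify the band by knockdown and switch every sample to that buffer. Should the protein still be low for its mRNA, try your inhibitor then, with MYC as a short-lived control.

Support for this approach is qualitative and comes from one protein, RGC-32, so your paired lanes must decide whether it applies. If they look alike, keep your buffer and report the protein as undetectable under the conditions tested.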